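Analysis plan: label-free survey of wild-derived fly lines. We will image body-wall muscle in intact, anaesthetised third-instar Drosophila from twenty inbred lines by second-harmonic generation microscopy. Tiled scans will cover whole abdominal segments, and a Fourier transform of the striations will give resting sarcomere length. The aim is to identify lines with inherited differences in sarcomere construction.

Raw line means could simply rank body size, because sarcomeres lengthen with growth even within the third instar. We will therefore measure only muscle VL3, record its length between attachments, and fix one fibre-length window shared by all lines, provisionally 400–500 µm. Lines will be compared on per-larva averages of fibres inside it. Reports of the size relationship are mixed, so pilot scans will check it within each line. We will exclude Tubby carriers, whose sarcomeres are shortened, and score crawling, since reduced contraction can lengthen sarcomeres.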